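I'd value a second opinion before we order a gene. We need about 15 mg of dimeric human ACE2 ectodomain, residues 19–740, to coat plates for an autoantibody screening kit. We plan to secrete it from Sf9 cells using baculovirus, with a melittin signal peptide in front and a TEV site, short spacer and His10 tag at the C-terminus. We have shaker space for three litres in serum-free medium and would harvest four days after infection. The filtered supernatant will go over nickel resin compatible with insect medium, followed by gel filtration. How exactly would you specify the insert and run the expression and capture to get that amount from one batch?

Fifteen milligrams from three litres requires 5 mg/L after purification, which is plausible but leaves little room for loss. Residues 19 to 740 include the neck domain needed for dimerisation, and melittin is a suitable signal. Compatible resin deals with nickel stripping by the medium. Sf9 glycans differ from human ones, but should not prevent folding.

The greater concern is whether the tag survives in the culture. ACE2 is an active carboxypeptidase, and this design leaves a flexible C-terminal tag exposed to accumulating enzyme for days. Polyhistidine is not a preferred substrate, so self-trimming is only a possibility. However, the neck also contains a protease-sensitive basic stretch, and infected cells increasingly release proteases, including viral cathepsin, as they die. Cleavage there would separate the tag from the bulk of the protein. Either route could leave good expression but poor capture. The extent is uncertain, but moving the tag costs little before ordering and preserves the native sequence for autoantibody recognition.

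The insert should therefore encode melittin signal, a short Ala-Asp linker, His10, a Gly-Ser spacer, the TEV site, wild-type ACE2 residues 19 to 740 and a stop codon, optimised for insect expression under the polyhedrin promoter. Infect healthy Sf9 cells at about two million per millilitre, at a multiplicity of about two, at 27 °C. As the second precaution, harvest at 60 to 72 hours, while viability remains around 80 percent or better.

Clarify, adjust to pH 7.5, refilter and load promptly in the cold onto about 10 mL of resin. Wash with 300 mM salt and 10 to 20 mM imidazole, elute with 300 mM imidazole, and collect the dimer by gel filtration. This gives a reasonable, though unguaranteed, prospect of 15 mg.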